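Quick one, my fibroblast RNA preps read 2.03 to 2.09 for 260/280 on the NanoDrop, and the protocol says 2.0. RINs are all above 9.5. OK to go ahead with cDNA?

Yes, go ahead. A 260/280 of 2.03 to 2.09 is just what clean RNA gives. The protocol's 2.0 is approximate, and the reading shifts slightly with pH and the instrument. RINs above 9.5 also show that the RNA is intact, so there is no reason to clean it up again.

Use the same input for every sample, typically 500 ng to 1 µg per 20 µL reaction, within your kit's limit. If this is for qPCR, include a no-RT control, since neither measurement rules out genomic DNA, and dilute the cDNA five to tenfold before use.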